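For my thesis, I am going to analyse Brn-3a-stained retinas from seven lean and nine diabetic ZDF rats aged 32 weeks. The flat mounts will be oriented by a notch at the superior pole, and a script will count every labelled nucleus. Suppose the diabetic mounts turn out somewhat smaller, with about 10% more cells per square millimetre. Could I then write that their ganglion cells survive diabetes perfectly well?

That reading wouldn't support the sentence. The outer rat retina contributes plenty of area but relatively few ganglion cells, so a mount containing less of it scores higher without any better survival. Differences in coverage can produce an excess as large as yours.

Begin by charting mount sizes and checking the ora serrata on coded slides. Should the smaller retinas be whole, think of eye size or shrinkage and compare total counts.

If some lack periphery, stack the maps with their optic discs together and their notches pointing the same way. Remove the relief-cut gaps by binning pixels in 1 µm rings from the disc, ranking them by angle from the notch and dropping the vacant ones. Now take each retina's mean density across the area that all sixteen have in common.

Your 10% will probably contract to a few percent. Give both sets of densities in the thesis, and if the groups don't differ significantly, write that you detected no density difference in the shared region.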